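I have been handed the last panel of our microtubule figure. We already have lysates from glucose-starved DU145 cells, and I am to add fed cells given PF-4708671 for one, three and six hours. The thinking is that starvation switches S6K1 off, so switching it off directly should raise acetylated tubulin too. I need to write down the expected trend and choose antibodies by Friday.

Do both treatments leave S6K1 in the same state? Starvation leaves it inactive with Thr389 dephosphorylated, but this compound leaves it inactive with Thr389 hyperphosphorylated. Acetylation may depend on the dephosphorylated form, so I should predict a decline over time with the drug, opposite to starvation. That expectation has narrow support, and I must check it in DU145. I will measure acetylated over total tubulin against time-matched vehicle, confirm inhibition with phospho-S6, and probe Thr389 alongside. Even a clear decline will not prove that catalysis is required, because I am changing two things together.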